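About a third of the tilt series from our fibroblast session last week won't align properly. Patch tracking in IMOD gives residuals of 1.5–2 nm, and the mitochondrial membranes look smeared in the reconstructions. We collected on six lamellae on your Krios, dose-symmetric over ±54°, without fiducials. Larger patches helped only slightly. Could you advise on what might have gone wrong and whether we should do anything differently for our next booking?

The likeliest cause is that those positions were too thick, leaving little contrast to track at high tilt, although I'd need to see the data to be sure. Please sort the failures by lamella and play through a few aligned stacks, which should separate these possibilities:

- Thick areas become dark and featureless at high tilt, and typically measure over 250–300 nm. Exclude the worst views, initially those beyond ±45°, and retrack on data binned by four with stronger low-pass filtering.
- Unstable lamellae show jumps or regions moving differently, often near cracks. Break the contours into shorter pieces and try local alignment, although severe bending is rarely recoverable.
- Surface ice or flashing crystalline reflections can mislead individual patches. Exclude these, and the lamella edges, with a boundary model.

If IMOD still struggles, try AreTomo before discarding a series, and judge the result by membrane sharpness.

For your next booking, aim for 150–200 nm lamellae with stress-relief cuts, polished just before unloading. Let's allow an hour to screen out thick, cracked or poorly vitrified areas. We should also centre the tilt scheme on the milling pretilt, since with a 10° pretilt, ±54° about zero reaches 64° on one side.

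Could you send one good and two bad series, with their mdoc files, alignment logs and lamella overviews?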